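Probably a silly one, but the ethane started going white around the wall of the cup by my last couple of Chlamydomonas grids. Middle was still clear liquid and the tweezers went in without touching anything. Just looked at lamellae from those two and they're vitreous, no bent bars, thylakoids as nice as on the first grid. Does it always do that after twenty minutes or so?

Yes, that's normal, and your grids are fine. Ethane freezes at about −183 °C and liquid nitrogen sits at −196 °C, so it gradually solidifies from the wall inwards. Twenty minutes is unremarkable, though the timing varies with the cup and nitrogen level. The clear middle stays close to its freezing point, which is just where you want it for vitrification.

It only matters once the solid gets near the grid's path or a skin forms on top. Then melt it with a little fresh ethane gas or a brief touch of a clean, dry, room-temperature metal rod, wearing eye protection, and wait for a thin white rim to return before plunging. Check the bottom too, since solid can build up there unnoticed. If your cup has a metal cooling spider, take it off when the first white appears.

For much longer sessions, a mix of 37% ethane and 63% propane stays liquid at nitrogen temperature. For runs like this one, carry on as you are.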